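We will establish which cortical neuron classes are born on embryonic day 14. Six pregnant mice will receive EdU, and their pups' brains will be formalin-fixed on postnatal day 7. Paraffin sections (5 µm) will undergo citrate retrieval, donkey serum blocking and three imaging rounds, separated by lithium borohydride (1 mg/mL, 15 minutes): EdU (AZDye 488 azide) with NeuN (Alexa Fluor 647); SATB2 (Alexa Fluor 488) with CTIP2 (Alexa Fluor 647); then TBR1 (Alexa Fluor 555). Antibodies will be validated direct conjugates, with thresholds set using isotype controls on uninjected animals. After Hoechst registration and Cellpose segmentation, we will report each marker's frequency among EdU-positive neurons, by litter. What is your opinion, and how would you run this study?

The result depends on assigning several nuclear signals to the same cell, so I am looking for anything that could create false overlap. Registration and segmentation errors are possible, but thin sections and Hoechst alignment should limit them. EdU dilution is also manageable, since neurons born soon after the pulse should remain brightest. Citrate retrieval and paraffin processing are compatible with click detection.

Reusing channels worries me more. EdU is imaged at 488 immediately before SATB2, and both are nuclear. Lithium borohydride can inactivate this type of dye, but click labeling can be far brighter than a directly conjugated antibody. As a rough illustration, if EdU starts fifty times brighter than SATB2, even 98 percent bleaching leaves a signal as strong as real SATB2 staining.

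The thresholds would not account for this. Uninjected animals have no EdU to leave a residue, so their background would look clean, while the experimental sections would carry extra fluorescence in precisely the nuclei being counted. That would inflate the SATB2 frequency consistently across litters. It would also look believable, because many neurons born on day 14 really do express SATB2.

NeuN could similarly carry into CTIP2, but Alexa Fluor 647 is readily reduced and the starting signal is an ordinary antibody stain, so I consider that much less likely. TBR1 has its own channel.

I am fairly confident that EdU carryover is a risk worth removing, although I cannot predict its size. I would run the study with the click reaction moved to the end, after all the antibodies have been imaged. I would also image the bleached 488 channel just before clicking and use it as each nucleus's baseline, so that leftover SATB2 is not mistaken for weak EdU. The rest can proceed as planned.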